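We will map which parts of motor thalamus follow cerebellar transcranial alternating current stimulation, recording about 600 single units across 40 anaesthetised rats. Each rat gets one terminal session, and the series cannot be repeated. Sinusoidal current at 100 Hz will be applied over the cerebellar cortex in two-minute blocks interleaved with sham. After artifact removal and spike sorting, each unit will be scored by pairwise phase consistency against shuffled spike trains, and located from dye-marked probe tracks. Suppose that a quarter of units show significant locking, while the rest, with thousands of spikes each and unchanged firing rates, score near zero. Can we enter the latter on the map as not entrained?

Your negative units are not short of data. With thousands of spikes, pairwise phase consistency is precise, and it is not biased by spike count. Dye tracks affect where you place a unit, with little bearing on its score. Artifact removal deserves more thought, since subtracting a cycle-averaged waveform can also subtract tightly locked spikes, but substantial losses should lower the firing rate relative to sham, and yours are unchanged. Anaesthesia alters thalamic transmission and promotes bursting, so the map will describe anaesthetised animals, which is a limit on its scope.

The scoring step is harder to dismiss. Pairwise phase consistency averages the cosine of the phase differences between spikes, so it detects a net preference for one phase. If a unit fires in two equal clusters half a cycle apart, pairs within a cluster contribute positively and pairs across clusters negatively. The score is then near zero, however tightly the unit follows the stimulus. More spikes and shuffled comparisons do not undo that cancellation, and the mean rate need not change.

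Your stimulus could plausibly produce this pattern. The cerebellar cortex is folded, so current that depolarises Purkinje cell bodies on one wall of a folium can hyperpolarise those on the opposite wall. Both half-cycles can therefore drive cells, and their outputs converge through the cerebellar nuclei onto thalamus. Whether a 200 Hz pattern survives those synapses under anaesthesia is uncertain, but your score cannot tell you. Because convergence varies with location, the errors could also cluster and look like an unresponsive thalamic territory.

I would not enter these units as not entrained on that score alone, since you risk mislabelling cells that follow both half-cycles. Keep the raw recordings and stimulus waveform, and test each unit's full phase histogram for non-uniformity, including the second harmonic, against sham. Check any new positives for spike waveform changes with phase, since residual artifact can also produce two peaks. This needs no extra rats, and units that remain flat can be mapped as showing no detectable entrainment under these conditions.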